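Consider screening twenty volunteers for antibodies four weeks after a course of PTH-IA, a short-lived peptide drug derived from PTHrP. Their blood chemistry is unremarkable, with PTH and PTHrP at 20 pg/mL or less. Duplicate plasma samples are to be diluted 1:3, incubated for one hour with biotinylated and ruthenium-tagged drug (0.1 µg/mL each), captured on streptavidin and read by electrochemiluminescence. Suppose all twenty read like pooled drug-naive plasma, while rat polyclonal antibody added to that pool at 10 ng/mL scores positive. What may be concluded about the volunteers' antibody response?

Let's draw the bridge: one antibody arm holds biotinylated drug, the other holds ruthenium-tagged drug, and we get light. Species doesn't matter to that arrangement, so the rat antibody is a reasonable check that the assay works in human plasma.

Could something be occupying the volunteers' antibodies? A short-lived peptide should be long gone after four weeks. Endogenous PTHrP or PTH might cross-react, but 20 pg/mL becomes about 7 pg/mL after dilution, against 100,000 pg/mL of each labelled reagent. Even allowing for differences in molecular mass, we have a thousandfold or greater excess of reagent. The hormones are also at only a few picomolar, against roughly 130 pM of binding sites in 10 ng/mL IgG. They cannot plausibly hide a response of that size.

Could human antibodies be harder to detect than our control? Yes, because bridging can miss low-affinity antibodies, functionally monovalent IgG4 or epitopes covered by the labels. We therefore shouldn't treat 10 ng/mL as an exact human detection limit. Still, an ordinary polyclonal IgG response should bridge, and four weeks after treatment is a sensible time to find one.

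We can conclude that none of the twenty had detectable anti-PTH-IA antibodies at that visit, in an assay that detects 10 ng/mL of the control antibody. Most likely, this course provoked no appreciable, sustained antibody response. That leaves room for weak or transient responses, and zero out of twenty is still compatible with a population incidence of up to roughly 14% at 95% confidence.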